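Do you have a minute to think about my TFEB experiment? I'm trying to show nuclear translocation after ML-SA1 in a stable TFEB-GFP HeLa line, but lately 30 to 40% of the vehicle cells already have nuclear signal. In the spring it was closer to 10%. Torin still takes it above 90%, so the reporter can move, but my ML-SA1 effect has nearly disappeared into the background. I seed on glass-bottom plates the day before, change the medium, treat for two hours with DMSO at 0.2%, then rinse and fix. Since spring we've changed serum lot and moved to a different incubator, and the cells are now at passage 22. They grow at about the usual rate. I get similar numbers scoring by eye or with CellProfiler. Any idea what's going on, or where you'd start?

My best bet is that the new serum lot has lowered basal mTORC1 activity, leaving TFEB closer to its threshold for entering the nucleus. The cells can do that and still grow normally. These are the causes I'd consider, in order:

1. The serum or medium is less supportive. Compare the spring lot, or another lab's, and add fresh glutamine if the bottle is old. Treat in complete medium, and switch lots if that rescues the baseline.
2. The new incubator is stressing the cells through pH, temperature or evaporation. Check CO2 and temperature independently, fill the water pan, and avoid edge wells.
3. The line has drifted or picked up mycoplasma. Thaw an early vial and test the current culture. If the nuclear cells are also the brightest, gate on modest GFP expression or sort for it.
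4. Handling is tipping sensitized cells over. Use warm, equilibrated medium, and fix directly in 4% paraformaldehyde for 15 minutes, since lingering in PBS starts a starvation response.

To separate these quickly, seed both sera on duplicate plates, put one plate in another incubator, and aim for 60 to 70% confluence at fixation. For each serum, include untouched, medium change only, DMSO, ML-SA1 and Torin wells. If untouched cells are already high, the serum and incubator comparisons should show why, and a high baseline everywhere points to the cells. If the signal rises only after the medium change or DMSO, feed the evening before and spike in the drug at 0.1% DMSO or less.

Thaw the early vial today so it's ready as your fallback, and use a fresh ML-SA1 aliquot at about 20 µM. I'd also report the nuclear to cytoplasmic ratio per cell, which can reveal a shift that percent positive hides. Running that on your spring images will show whether the whole population has moved or a subpopulation has appeared.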